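When does a landmark stop telling you where you are? In yeast meiosis, release of the protein Cdc14 marks the start of chromosome separation. In cells missing the checkpoint protein Mad1, it often appears at an earlier stage, for reasons unknown. A signal that seemed exclusive in one survey need not be exclusive everywhere.

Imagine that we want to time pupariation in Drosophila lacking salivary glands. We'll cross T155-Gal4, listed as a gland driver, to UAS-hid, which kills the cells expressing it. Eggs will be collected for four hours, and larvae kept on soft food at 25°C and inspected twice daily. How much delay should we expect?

We're letting one signal stand for one identity, and anything else that gives the signal will be mistaken for our target. Cdc14 takes in an extra stage, and our driver may take in an extra tissue. The resemblance is in the logic only, but it warns that gland loss could look worse than it is.

In fact, you'll have nothing to time. T155 with hid gives no surviving larvae, as do AB1, C147 and 34B, probably because essential cells elsewhere die.

The yeast worker can score another event, but we need another cross. Use GawB-derived hsp70-Gal4 and leave out the heat shock, because it's already active in the glands. Hold at 25°C, always below 30°C, and feed fresh, moist yeast paste. Confirm that the glands are absent, then measure the delay against controls, since its size isn't established.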